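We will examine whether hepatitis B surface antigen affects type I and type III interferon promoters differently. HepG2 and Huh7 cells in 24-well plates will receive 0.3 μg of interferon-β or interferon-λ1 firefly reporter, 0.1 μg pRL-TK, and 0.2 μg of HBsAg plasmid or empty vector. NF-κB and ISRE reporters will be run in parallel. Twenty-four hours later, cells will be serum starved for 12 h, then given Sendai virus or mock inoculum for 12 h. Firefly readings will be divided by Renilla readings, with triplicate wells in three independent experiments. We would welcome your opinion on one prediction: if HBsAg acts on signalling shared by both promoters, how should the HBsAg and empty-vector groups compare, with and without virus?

Sendai virus activates RIG-I and MAVS, leading to activation of IRF3 and NF-κB. Both the interferon-β and interferon-λ1 promoters use IRF and NF-κB sites, so a change in this common signalling should move them in the same direction. Without virus the pathway is largely idle, leaving little for an inhibitor to suppress.

One might wonder whether HBsAg could lower the normalised signal simply by competing for expression machinery or altering pRL-TK output. Total DNA is matched at 0.6 μg per well, and a general loss of expression would affect both luciferases and largely cancel in the ratio. An effect on Renilla alone would shift the ratios in mock and infected wells alike, and would cancel when each group's fold induction is calculated. To imitate inhibition of signalling, the artefact would have to appear specifically after infection, and there is no particular reason to expect that. The mock wells and raw Renilla readings already in the design would reveal a general effect, so this does not alter the prediction.

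The parallel reporters will help locate the action. A reduced NF-κB response would implicate that arm, while a reduced ISRE response would point to IRF activation or feedback from secreted interferon. The two interferon promoters weight these inputs differently, so their percentage changes need not match.

Assuming HBsAg is inhibitory, the mock-treated HBsAg and empty-vector groups should have similar, low activity. Virus should induce both promoters in the empty-vector group, most clearly in whichever line responds better to Sendai, and both should be induced less with HBsAg. If HBsAg instead enhanced the shared step, both would rise further. The expected signature of shared inhibition is therefore reduced virus-induced activity of both interferon-β and interferon-λ1 reporters, with little difference at baseline.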